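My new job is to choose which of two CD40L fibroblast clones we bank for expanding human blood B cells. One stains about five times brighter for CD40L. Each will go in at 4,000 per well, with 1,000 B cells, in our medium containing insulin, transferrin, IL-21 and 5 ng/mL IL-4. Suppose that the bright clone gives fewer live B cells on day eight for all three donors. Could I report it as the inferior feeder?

I would be ranking two strengths of one signal against a single background of other signals. When inputs interact, such a ranking belongs to the whole mixture, and it may vanish once another ingredient changes. Extra donors wouldn't expose that, because they would all get the same mixture.

The ingredient to question here is IL-4. It has a reputation as a survival factor, yet alongside CD40L feeders and IL-21 it can reduce survival and yield at a fifth of our dose. High CD40L aggravates this, whereas without IL-4 the expression level makes little difference to viability. The reason is unsettled, though pressure to divide may conflict with repairing the DNA breaks of class switching. Either way, my test is tilted against the bright clone. I could throw out a line capable of roughly hundredfold expansion in eight days, when all I had shown was that it does worse in this medium.

So I'll test each clone both with and without IL-4, keeping IL-21 at 10 ng/mL and randomising replicate wells for each donor. I'll measure absolute live counts and viability, and compare the clones separately in each medium. If the combination is at fault, the bright clone's survival deficit should disappear without IL-4. We only need expansion, so I'll choose the clone on its performance with IL-21 alone.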